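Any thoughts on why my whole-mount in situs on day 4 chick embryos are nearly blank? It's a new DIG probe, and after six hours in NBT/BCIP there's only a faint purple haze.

I'd suspect the new probe first, although six hours can be too short for a scarce transcript. Leave these embryos in fresh substrate overnight at 4 °C, then continue at room temperature.

- The probe may be degraded or dilute. Look for a strong band on a gel, remake it if poor, and use 0.5 to 1 µg/mL.
- It may be the sense strand. Check the insert orientation, linearisation site and polymerase.
- Penetration may be poor. Try 10 µg/mL proteinase K for 20 to 30 minutes at room temperature, and puncture the brain vesicles to reduce trapped background.

Run a proven probe, such as Shh, alongside. If only that works, remake or redesign yours. If both fail, adjust the digestion and replace the antibody and substrate.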